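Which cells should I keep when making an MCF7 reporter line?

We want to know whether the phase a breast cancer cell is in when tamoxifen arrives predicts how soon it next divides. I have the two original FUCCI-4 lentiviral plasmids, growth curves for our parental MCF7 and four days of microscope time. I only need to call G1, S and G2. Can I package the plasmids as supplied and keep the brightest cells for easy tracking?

Accepted answer: I would remove H1-Maroon1 first. Expressed stably from a lentivirus, it can slow U2OS growth. The evidence is thin and doesn't establish harm in MCF7, but this mitotic marker adds nothing to your phase calls, and the other three reporters work in MCF7 without it.

Confirm the EcoRI sites in the mTurquoise2-SLBP plasmid, excise the fusion, religate the purified backbone and sequence across the join. Give each vector its own resistance cassette at MluI, because you will have no constant color left to select on. Package them separately, co-transduce and select for four to seven days at doses set by kill curves.

Don't simply keep the brightest cells, either. Those highest in both Cdt1 and SLBP have often stopped cycling and would pass for tamoxifen responders. At least 48 hours after splitting, plot Geminin against SLBP, color by Cdt1 and collect along the cycling trajectory, leaving out that bright, Geminin-low group. Low Ki67 and high p21 in a parallel culture will help you locate it. Finally, check the sorted line against your parental growth curves.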